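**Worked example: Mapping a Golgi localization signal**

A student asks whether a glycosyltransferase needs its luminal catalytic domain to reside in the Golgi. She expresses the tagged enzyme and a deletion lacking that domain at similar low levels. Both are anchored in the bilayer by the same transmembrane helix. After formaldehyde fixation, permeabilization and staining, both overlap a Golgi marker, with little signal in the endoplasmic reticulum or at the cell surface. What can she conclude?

Fixed, permeabilized cells show only the protein that survives processing. When a protein cycles through the cytosol, losing the soluble pool can make weak targeting look normal, even beside dispersed mutants, and genuine binding can also vanish. Reports are mixed, so such proteins need their organelle share measured live and checked against fixed images.

Both of these constructs, however, span the membrane and have no soluble pool to lose. The student can score marker overlap as usual and conclude that the catalytic domain is dispensable for Golgi localization under these conditions.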